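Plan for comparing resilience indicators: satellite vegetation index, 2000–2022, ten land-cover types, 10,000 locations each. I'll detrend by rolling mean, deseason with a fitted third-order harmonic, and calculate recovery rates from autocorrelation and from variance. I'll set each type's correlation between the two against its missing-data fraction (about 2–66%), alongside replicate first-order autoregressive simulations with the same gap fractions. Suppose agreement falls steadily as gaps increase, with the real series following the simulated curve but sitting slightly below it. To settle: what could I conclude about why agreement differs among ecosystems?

I could conclude that missing data explain most of the differences in agreement among ecosystems.

Gap fraction does covary with ecology, since cloudy forests and snowy regions lose more observations, so the real trend alone would be ambiguous. The simulations resolve this: they contain no ecosystem differences, yet the same gap fractions reproduce the decline. Gaps affect the autocorrelation and variance estimates differently, which is enough to weaken their agreement.

The small shortfall could reflect clustered gaps, measurement noise or residual seasonality, but it leaves the pattern across types intact. Poor agreement in a gap-heavy ecosystem therefore mainly indicates less reliable estimates and is not evidence of lower resilience.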